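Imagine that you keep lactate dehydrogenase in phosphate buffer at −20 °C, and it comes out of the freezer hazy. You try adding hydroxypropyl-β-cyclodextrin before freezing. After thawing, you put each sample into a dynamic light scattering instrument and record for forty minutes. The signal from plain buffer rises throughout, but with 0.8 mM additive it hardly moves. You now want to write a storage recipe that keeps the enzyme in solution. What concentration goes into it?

You cannot say yet. The freezer did its damage before you pressed start, and your detector mostly sees the biggest particles. Stop those from growing and you get a steady signal, even with nearly all the enzyme precipitated.

So we measure the loss directly. Freeze doses from well below 1 mM up to around 100 mM, thaw, and spin hard, remembering that a benchtop spin may leave some aggregates behind. Divide the supernatant's protein absorbance by that of never-frozen enzyme, and subtract the result from one. That is your precipitated fraction, and the recipe gets the dose where it reaches zero.

Be prepared to need tens of millimolar. Might 0.8 mM help anyway? It might, because low doses do reduce damage to some proteins. Why outcomes differ is untested, so let the spin decide for yours.

Look also at your earliest radii for particles parked near a micron, avoiding the number-weighted display, which can hide them. Finally, check the survivors' folding by circular dichroism, and assay activity separately, because dissolved enzyme need not work.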